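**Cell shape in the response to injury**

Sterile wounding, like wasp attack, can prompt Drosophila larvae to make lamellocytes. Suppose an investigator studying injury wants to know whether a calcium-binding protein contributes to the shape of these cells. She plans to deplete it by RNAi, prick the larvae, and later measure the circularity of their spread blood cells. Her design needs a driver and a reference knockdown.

In lamellocytes induced by Leptopilina boulardi, the progenitor driver Tep4-Gal4 gives effective RNAi, and depleting Frl, Rac2 or Cdc42 produces stellate cells. WAVE or Arp2/3 knockdown, though it deforms plasmatocytes, leaves these lamellocytes looking normal and so makes a misleading reference.

The same is a reasonable starting assumption after wounding. Because the induction differs, she should first run frl and luciferase RNAi with both Tep4-Gal4 and her usual driver, comparing Frl staining and circularity (4π × area/perimeter²) at matched spreading times. She should expect frl RNAi to lower both, and test her candidate with whichever driver achieves that.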